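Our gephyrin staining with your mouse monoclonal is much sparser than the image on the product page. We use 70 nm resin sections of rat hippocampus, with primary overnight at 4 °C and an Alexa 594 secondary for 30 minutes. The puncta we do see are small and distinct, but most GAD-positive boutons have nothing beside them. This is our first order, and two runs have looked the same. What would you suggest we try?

Small, distinct puncta suggest the antibody is working but reaching too few epitopes, most likely because of fixation, resin or too dilute a primary. An overdiluted stain can look clean while missing most synapses. Most GAD boutons should have a gephyrin partner, though check adjacent sections, since one 70 nm slice often misses it.

On spare ribbons, compare your current conditions with two to four times more primary, and with retrieval in Tris-EDTA, pH 9, for 10 minutes at about 90 °C. Judge by gephyrin/GAD pairs per volume, and go more concentrated if that is still rising without much extra background. Use well-adhered sections, as heat can lift them, and include a no-primary control. Your incubation times are fine, but confirm that the secondary matches the antibody's subclass.

If neither helps, try tissue lightly fixed in formaldehyde and embedded in LR White or Lowicryl, since osmium, epoxy and strong glutaraldehyde suppress labeling. Also check whether our image shows thicker sections or a projection, which would look much denser.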